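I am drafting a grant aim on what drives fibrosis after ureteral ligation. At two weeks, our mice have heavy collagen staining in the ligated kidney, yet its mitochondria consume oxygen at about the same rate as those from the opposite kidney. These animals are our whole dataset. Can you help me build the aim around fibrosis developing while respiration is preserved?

The natural first move is to cite the matching rates and pursue other causes. However, the opposite kidney carries extra filtration and shares the injured animal's circulation, and its respiration can fall substantially. Your rates could match because both fell.

Test the premise first. Ligate a fresh cohort alongside sham-operated mice, assay them together at two weeks, and compare each kidney with sham. Claim preserved respiration only if the confidence interval for ligated minus sham excludes a meaningful loss. Meanwhile, write that your data cannot separate unchanged respiration from bilateral impairment.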